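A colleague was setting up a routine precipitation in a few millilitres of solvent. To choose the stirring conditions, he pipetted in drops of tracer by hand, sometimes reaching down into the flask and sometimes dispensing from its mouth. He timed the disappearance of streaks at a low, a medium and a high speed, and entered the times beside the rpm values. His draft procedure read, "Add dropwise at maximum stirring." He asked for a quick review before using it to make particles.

**Review**

The draft leaves out how far the drops fall, which may matter as much as the dial setting. With moderate or brisk stirring, a few centimetres can cut mixing time by a factor of roughly five to eight. Doubling the speed gives roughly three to five. Moving the pipette could therefore have hidden or exaggerated the trend. Because the gain from height can disappear when stirring is weak, the two cannot be optimised separately.

I would repeat the work as follows.

1. Choose at least three heights, from the liquid surface to a few centimetres above it, and run each at three or more speeds. Clamp the dispenser, and keep the drop and fill volumes constant. This is the essential change.
2. Stand the flask in a flat-sided water bath to reduce reflections, and light it from behind.
3. Fill it with solvent containing acidified methyl red and thymol blue. Deliver one drop carrying an equivalent amount of base.
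4. Capture at least four runs of every combination at 240 frames per second.
5. For each frame, compute the standard deviation of normalised green intensity over the same image region. Average the last ten frames for the fully mixed value, and report the time from addition until the approach to that value is 95% complete.
6. Set each difference beside the replicate scatter. A gap of a couple of seconds means little if repeats vary by several.
7. Make real batches and measure size, polydispersity and yield. Vigorous stirring can sacrifice much of the recovery, so an intermediate setting may serve best.
8. For a shear-sensitive protein, keep the needle wall shear rate, 32Q/(πd³), unchanged, where Q is flow rate and d is bore diameter. Shear can start assembly before mixing.

The factors above come from a single geometry and a stand-in liquid, and the idea that falling drops plunge into the circulation remains unproven. He should rely on his own measurements and repeat them for a new vessel or solvent, a longer fall, sustained feeding or a jet.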